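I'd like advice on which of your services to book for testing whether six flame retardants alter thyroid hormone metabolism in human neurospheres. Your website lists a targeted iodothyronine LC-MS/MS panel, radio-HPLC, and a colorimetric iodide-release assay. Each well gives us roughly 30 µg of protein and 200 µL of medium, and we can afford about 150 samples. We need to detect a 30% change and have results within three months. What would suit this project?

The targeted iodothyronine LC-MS/MS panel is the best fit, with radio-HPLC on sonicates to check activation by D2. The panel measures T4, T3, reverse T3 and T2 together, but medium alone may miss activation. Young, precursor-rich cerebral organoids can have active D2 yet release no detectable T3, possibly because they retain it, and your neurospheres might do the same. Whether either assay can resolve a 30% change depends on your cultures' turnover and variability, so book a pilot first.

1. Use about 20 samples in the first three weeks to establish the signal. Try 10 nM T4 and, separately, 10 nM T3 for 24 and 48 hours, with cell-free controls. Use medium without added thyroid hormone, since standard B-27 contains T3. Aim for products at least five times the quantification limit, with under 20% of the substrate consumed. Reserve four of these samples for radio-HPLC: a blank and three sonicates, each pooling two or three wells. Assay with 1 to 2 nM radiolabeled T4, 20 mM DTT and 10 nM unlabeled T3 to protect the product from the inactivating enzyme D3.
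2. Allocate about 110 samples to the main study in weeks four to eight, using the best assay, substrate and time. Six compounds at two noncytotoxic concentrations across six independent preparations take 72 samples, leaving 38 for replicate vehicles, an iopanoic acid inhibition control and cell-free controls. Six replicates give roughly 80% power for a 30% change if variability is around 15%, before correcting for multiple comparisons. For noisier cultures or corrected testing, use one concentration and double the replication.
3. Keep the remaining 20 samples and the final month for confirming hits and analysis.

Collect medium into low-binding tubes, freeze it at −80°C, and freeze the spheres for protein normalization and D2 assays. Measure viability in parallel, since toxicity can resemble inhibition. Please send the compound identities and medium recipe when booking, and confirm the required volume, quantification limits and turnaround before starting cultures.

If only sonicates show T3 formation, test one concentration and split the main study between sonicates for D2 capacity and medium for inactivation. If the pilot signal is too low overall, first put more spheres in the same volume. Radio-HPLC is the fallback, as it handles very low turnover well, although it sees only labeled products. The colorimetric assay is unlikely to detect endogenous activity in 30 µg of protein, but would be useful afterward for testing whether hits directly inhibit recombinant deiodinases.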